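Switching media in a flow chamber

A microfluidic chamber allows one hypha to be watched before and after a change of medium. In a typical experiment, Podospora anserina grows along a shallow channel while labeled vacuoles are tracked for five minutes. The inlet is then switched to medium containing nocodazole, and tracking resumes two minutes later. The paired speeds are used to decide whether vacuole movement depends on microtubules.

Titrate nocodazole up to about 350 µM in the chamber itself, using a fluorescent tubulin strain, before comparing speeds. Podospora bundles can outlast brief exposure to 175 µM, so a yeast-style 50 µM may leave working tracks. Perfuse roughly doubling concentrations from 30 µM through separate channels, and keep the lowest that removes bundles within two minutes. A 33 mM stock holds DMSO near 1%; match this in the baseline medium and watch for crystals. These values rest on little evidence and reports conflict, so confirm them in your device.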